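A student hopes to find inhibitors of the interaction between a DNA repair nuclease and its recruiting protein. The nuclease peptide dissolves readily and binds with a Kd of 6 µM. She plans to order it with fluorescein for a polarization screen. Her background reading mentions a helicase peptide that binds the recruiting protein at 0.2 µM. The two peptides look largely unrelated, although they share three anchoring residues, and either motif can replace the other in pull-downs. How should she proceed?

The interchangeable motifs suggest that the helicase binds the nuclease's site, and it binds thirty times more tightly.

**Question 1. Which peptide should carry the dye?**

She should label the helicase peptide, keeping its established boundaries, and order the nuclease peptide unlabeled. At 1 µM protein, only about a seventh of a nuclease tracer would be bound. Adding more protein would use up stock and make inhibitors look weaker. Labeling could also make that peptide insoluble.

**Question 2. How much protein does she need?**

She first checks the helicase tracer's solubility and measures its Kd. Total protein is Kd × f/(1 − f) + f × L, for bound fraction f and total tracer L. If Kd remains 0.2 µM, binding half of 20 nM tracer takes 0.21 µM.

**Question 3. How does she know that the assay reports on the nuclease's site?**

Unlabeled nuclease peptide, titrated to about 120 µM, must lower polarization sigmoidally toward the free-tracer value. This supports mutually exclusive binding without proving identical contacts, so hits still need a pull-down with the nuclease.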